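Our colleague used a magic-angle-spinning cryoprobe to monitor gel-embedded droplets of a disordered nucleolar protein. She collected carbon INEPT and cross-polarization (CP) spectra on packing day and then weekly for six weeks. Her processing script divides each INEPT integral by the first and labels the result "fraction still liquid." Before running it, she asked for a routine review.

Almost anyone would begin with that ratio, but it measures motion as well as amount, whichever probe is used. Aging droplets can accumulate solid while their INEPT peaks become larger and narrower, most likely because the remaining mobile chains reorient faster. Her script could report more than 100% liquid and suggest that solid had dissolved.

She should relabel the column as relative intensity and plot it beside linewidth and CP. Each signal needs its own expected shape. CP can be present within hours and later plateau, while INEPT may sag slightly and then increase well past that plateau. Changes near 10% could be session variation.

To estimate amounts, she should measure the transverse relaxation times T2H and T2C at each age and divide the integral by exp(−tH/T2H − tC/T2C), using her total proton and carbon transfer delays. The early ages will require a fresh sample.

Findings vary among laboratories, so she should verify any narrowing herself, using supernatant gels and microscopy to check for cleavage or droplet dissolution.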